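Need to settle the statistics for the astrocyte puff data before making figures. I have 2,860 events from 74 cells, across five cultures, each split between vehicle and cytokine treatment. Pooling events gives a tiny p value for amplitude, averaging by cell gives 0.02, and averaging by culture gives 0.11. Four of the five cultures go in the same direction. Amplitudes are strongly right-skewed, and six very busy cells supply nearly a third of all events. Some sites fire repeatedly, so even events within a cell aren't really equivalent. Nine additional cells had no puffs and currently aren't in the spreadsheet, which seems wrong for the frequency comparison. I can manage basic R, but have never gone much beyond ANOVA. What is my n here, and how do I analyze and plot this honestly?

Your n is five paired cultures, because those are what you independently prepared and treated. The event and cell tests overstate the evidence by treating related measurements as independent. For now, amplitude moves the same way in four of five cultures, but the effect remains uncertain.

For the main analysis, take log amplitudes to handle the skew, then average by site, by cell, and finally by culture and treatment. This stops busy sites and cells from dominating. Run t.test(cytokine, vehicle, paired = TRUE) on the five pairs, and exponentiate the mean difference and confidence limits to report a fold change. Commit to this before seeing the p value. Skip the Wilcoxon test, which cannot reach two-sided significance with five pairs.

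A mixed model is a useful check, especially if cell numbers are very uneven. With lmerTest, use lmer(log(amplitude) ~ treatment + (1|culture) + (1|culture:treatment) + (1|cell) + (1|site), data = d), giving every cell and site a unique ID. The culture:treatment term lets the effect vary among cultures. If its variance is estimated as zero, the p value may be optimistic, so keep the paired test as primary.

Put the nine silent cells back, provided they were healthy and properly loaded. They count as zeros for frequency, giving 83 cells, but have no amplitude. Calculate puffs per cell per minute, average by culture and treatment, and compare the pairs again. Report the silent fraction in each condition too. Keep the six busy cells, and check whether omitting them changes the conclusion.

For figures, use a SuperPlot, with small dots for cells colored by culture and large culture means joined across treatments. Use a log axis for amplitude and a linear one for frequency so the zeros show. Give culture, cell and event counts in the legend. If the interval is too wide to be useful, plan a fixed number of new cultures, which will help more than extra events.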